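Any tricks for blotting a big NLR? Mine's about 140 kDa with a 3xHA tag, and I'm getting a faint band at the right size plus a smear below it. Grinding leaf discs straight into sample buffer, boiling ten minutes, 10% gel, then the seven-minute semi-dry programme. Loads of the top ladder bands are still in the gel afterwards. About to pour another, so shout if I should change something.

Yes, pour a 7.5 or 8% gel and change the transfer. The ladder left behind suggests much of your NLR is staying in the gel too.

- Wet transfer at 30 V overnight in the cold, or 100 V for 90 minutes with an ice pack. Use Tris-glycine with 10% methanol and 0.02 to 0.05% SDS, onto methanol-wetted 0.45 µm PVDF. If semi-dry is all you have, use the high molecular weight programme or extend to 10 to 15 minutes, as your system allows.
- Heat at 70°C for ten minutes, since prolonged boiling can aggregate and fragment large proteins.
- The smear is probably degradation. Grind the discs frozen, add 2x sample buffer with 100 mM fresh DTT before they thaw, and heat immediately. Spin hard for five minutes and load the supernatant that day.

Run an untagged leaf sample alongside to check that the smear is HA-specific, and stain the gel afterwards to see what stayed behind. If a specific smear persists, add protease inhibitors and try sample buffer with 8 M urea, warmed only to 37°C. If the band stays faint despite good transfer, enrich on anti-HA beads.

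For transient expression, harvest before any cell death, often at 24 to 48 hours, because dying tissue gives badly degraded protein.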